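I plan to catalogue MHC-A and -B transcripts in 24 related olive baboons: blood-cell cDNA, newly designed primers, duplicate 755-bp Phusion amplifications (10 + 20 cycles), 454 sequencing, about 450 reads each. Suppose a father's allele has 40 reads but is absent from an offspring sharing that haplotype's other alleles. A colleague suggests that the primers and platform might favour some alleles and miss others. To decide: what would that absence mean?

I start with whether bias could differ between these two animals. New primers may miss some alleles, but an inherited allele has the same primer sites and sequence in father and offspring, and his 40 reads show that the method detects it. At roughly 9% of 450 reads, I'd expect about 40 again. Competition from maternal transcripts would have to reduce that more than tenfold before zero became plausible, and should also depress the haplotype's other alleles.

Could the father's sequence be an artefact? PCR chimeras and 454 homopolymer errors occur, but 40 reads with an intact reading frame, represented in both amplifications, would make that unlikely. Comparing it with his other alleles is an easy check.

I would therefore read the absence as real, given normal depth for the offspring's other paternal alleles, and primer or platform bias as a poor explanation. Most likely the offspring didn't inherit that allele. If relatives firmly place it on the shared haplotype, that suggests recombination or, less often, deletion or silencing. Otherwise it probably belongs to the father's other haplotype. The pedigree and allele-specific genomic PCR would help separate these possibilities.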